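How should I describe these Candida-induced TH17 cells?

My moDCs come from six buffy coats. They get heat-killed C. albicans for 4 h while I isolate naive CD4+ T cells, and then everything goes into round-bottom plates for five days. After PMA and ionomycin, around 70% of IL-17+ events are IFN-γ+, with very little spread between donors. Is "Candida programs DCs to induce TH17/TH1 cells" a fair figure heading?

Best answer: Not yet, because letting the DCs prime for two days may give you the opposite heading. After dectin-1 signaling, an early burst of IFN-β induces integrin β8, whose protein takes roughly 8 h to appear and 16 h to peak. Integrin αvβ8 then works with MMP14 to free active TGF-β, a brake on IFN-γ. At 4 h your T cells probably get going without that brake, and the next five days won't undo it. Your donors all had the same schedule, so their agreement can't rule this out.

The essential experiment is to run 3 h and 48 h priming side by side, with unstimulated DCs from the same donors. Keep the co-cultures at 1:1 for five days and restimulate as before. Put 20 ng/ml active TGF-β1 into a second set of short-primed wells. If the delay explains your result, expect either change to leave only about one co-producer in five IL-17+ cells.

Then complete the argument:

- Block TGF-β receptor II with 5 µg/ml antibody in long-primed wells. Co-producers should become the majority again, although memory T cells would shift less.
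- Use reporter cells to measure active TGF-β at several points, including T cell addition. Acid-treated ELISA samples give you total TGF-β, which stays flat.
- Show both overall IL-17+ frequency and double positives divided by all IL-17+ cells.
- Sort the IL-17+ cells and measure IL10, MAF and PTGDS (non-pathogenic) against IFNG, TBX21, IL1R1 and CXCL3 (pathogenic). GM-CSF is less informative, and markers can't establish behavior in vivo.
- If long priming changes little, check for blocked type I interferon signaling or excess IFN-β. Either prevents TGF-β activation, and excess also depresses total IL-17+ frequency.

The evidence is narrow and 48 h may not be optimal, so trust your reporter time course. Whatever you find, put the priming time in the heading.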